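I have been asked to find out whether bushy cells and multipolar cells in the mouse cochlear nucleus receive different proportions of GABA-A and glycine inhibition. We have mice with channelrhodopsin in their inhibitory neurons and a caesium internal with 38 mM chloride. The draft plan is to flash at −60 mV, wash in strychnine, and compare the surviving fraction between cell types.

My worry is that this fraction includes driving force. GABA-A responses here can turn around 10–15 mV below glycine responses, and −60 mV could be almost on top of that point. Bushy cell reversals also lie nearer the calculated chloride potential, so I could create a cell-type difference out of equal conductance ratios.

Other groups' results are mixed, so I'll start with about five cells of each type. I'll shuffle 10 mV steps between −107 and +13 mV, with four repeats and ten seconds between trials. Then I'll repeat everything in 2 µM strychnine and verify that 10 µM gabazine removes the rest. Control minus strychnine gives my glycine estimate. I'll use the baseline-subtracted mean from 4–20 ms and correct for junction potential and residual series resistance. Time-matched cells without blockers will show drift.

A reversal gap larger than drift and error would show that the draft is biased, without telling me why the gap exists. Slopes haven't been tested head to head with amplitude ratios in these cells. Still, unless the reversals clearly match, I'll compare slopes at −60 mV in every cell.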